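An evolutionary biologist naturally assumes that a strongly supported group in a protein tree reflects kinship. Yet slowly evolving sequences can cluster regardless, probably because faster ones attract each other and leave the slow ones together.

A psychologist likewise assumes that better sorting of barely glimpsed items reflects better processing. Yet a rule that puts the hardest-to-see items together gains accuracy, probably because a blank impression suggests the answer. Both results can reflect a trait that nobody meant to measure.

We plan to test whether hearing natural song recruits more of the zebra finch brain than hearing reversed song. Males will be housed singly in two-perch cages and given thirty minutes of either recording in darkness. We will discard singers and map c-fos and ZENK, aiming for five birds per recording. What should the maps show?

Treatments that differ in appeal may also differ in the activity they provoke, inflating any measure that activity raises. Like evolutionary rate or visibility, movement could sort our results unnoticed. If natural song stirs more birds, expect extra label around the song nuclei, easily misread as auditory selectivity.

Movement itself induces that ZENK, and song can leave half or more of the birds hopping in the dark. Base inclusion and numbers on recorded stillness.

1. Pilot both recordings under infrared. If half the birds stay awake, silent and still, test about ten to keep five.
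2. Tally movements blind for the session and the hour preceding it.
3. Apply one cutoff, taken from resting controls before anyone views sections.
4. Compare recordings among still birds, report exclusions, and process movers separately.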